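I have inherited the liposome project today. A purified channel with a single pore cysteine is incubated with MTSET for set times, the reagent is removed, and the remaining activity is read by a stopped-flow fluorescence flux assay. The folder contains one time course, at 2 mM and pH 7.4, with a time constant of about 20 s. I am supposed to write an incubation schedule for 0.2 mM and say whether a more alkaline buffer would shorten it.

My first instinct is to write down 200 s, but that assumes the rate follows concentration, and one time course cannot tell me so. If the reagent binds and then waits for the protein to expose the cysteine, there is a floor, whether I read the outcome by current or by fluorescence:

τ ≈ τmin × (1 + K/C).

Were K, the half-maximal concentration, around 0.2 mM, my dilution would give only about 40 s. I also cannot multiply the rate by the gain in thiolate, since faster chemistry barely shortens a wait for exposure.

So I will collect time courses at 2, 0.2 and 0.1 mM in each buffer, with fresh reagent and mock-treated liposomes. MTSET is permanently charged, so C is its total concentration. At each pH I will fit τ against 1/C without forcing zero. The intercept gives τmin, and slope over intercept gives K. The schedule gets four to five fitted time constants.

Support for this behavior is thin, and an intercept would not prove the mechanism. If mine is negligible, I will scale proportionally.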